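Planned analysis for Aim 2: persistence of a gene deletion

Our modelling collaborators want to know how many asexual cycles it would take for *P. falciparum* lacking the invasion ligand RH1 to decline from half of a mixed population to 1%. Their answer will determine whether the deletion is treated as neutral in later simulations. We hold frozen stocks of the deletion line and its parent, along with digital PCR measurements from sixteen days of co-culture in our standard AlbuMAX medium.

A selection coefficient describes a genotype in a particular medium. For an invasion knockout, replacing AlbuMAX with human serum can raise it nearly tenfold, turning a forecast of months into weeks. Our existing series therefore cannot justify treating the deletion as neutral.

Before modelling, we will repeat the competition simultaneously in 0.5% AlbuMAX II and 10% compatible, non-immune human serum, holding the base medium, red cells and handling constant. Both lines will be acclimatized separately to each supplement for two cycles, combined equally as synchronized rings in replicate wells, and sampled every 48 hours from mixing through cycle eight.

For each well, we will fit ln[p/(1−p)] = a − st, where p is the calibrated deletion fraction and t is the cycle number, omitting unquantifiable readings. A cycle-by-medium term will test whether the slopes differ. For positive s, the decline from 50% to 1% takes ln(99)/s cycles.

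The modellers will receive a forecast and uncertainty interval for each medium. Whether RH1 loss is sensitive to the supplement remains to be tested, and neither forecast establishes persistence in patients.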